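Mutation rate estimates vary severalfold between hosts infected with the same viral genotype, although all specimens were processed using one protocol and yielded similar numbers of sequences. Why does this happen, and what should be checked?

The likeliest cause is counting noise. Precision depends on the number of mutations observed, and with an expected count of four per host, anything from one to eight is unremarkable. Put exact Poisson intervals on each estimate and test whether one shared rate fits, using sites surveyed as the exposure. If it does, report the pooled rate.

If excess variation remains, check template input. Similar sequence numbers can represent very different numbers of genomes, because low-titre or degraded specimens get resampled and early amplification errors are counted repeatedly. Plot estimates against amplifiable copies, and repeat suspect specimens using limiting dilution or unique molecular identifiers.

Next, inspect the alignments. One expanded lineage, a mixed infection or a few sequences edited by APOBEC or ADAR can dominate a host's count. Recalculate against each host's own consensus, counting shared mutations once across all time points and treating hypermutants separately. This includes stop codons, which can be inherited, probably because intact genomes in the same cell supply the missing proteins. In deep sequencing or at editing hotspots, identical changes also arise independently, so merge those only given evidence of common descent.

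Finally, estimates based on diversity or divergence also reflect infection duration, immune selection and treatment. Compare these histories, and see whether the differences persist at synonymous sites or, if counts allow, in nonsense mutations.

The most decisive bench check is to repeat the two highest and two lowest hosts from fresh extractions, with matched input and a clonal RNA control. I'd only consider real rate differences if the ranking holds. Otherwise, pool hosts in a model allowing for overdispersion.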